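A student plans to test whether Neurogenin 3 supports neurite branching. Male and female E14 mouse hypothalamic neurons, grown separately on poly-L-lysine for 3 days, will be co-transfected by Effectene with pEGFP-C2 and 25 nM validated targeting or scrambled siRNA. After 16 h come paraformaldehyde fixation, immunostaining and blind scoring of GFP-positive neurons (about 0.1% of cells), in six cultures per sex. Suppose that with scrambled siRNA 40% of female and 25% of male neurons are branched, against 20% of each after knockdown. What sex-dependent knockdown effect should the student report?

The final percentage comes from neurons that take up plasmid, survive, express GFP and remain scorable after fixation. Transfection stress or selection of this rare subset could conceivably erase the sex difference and imitate knockdown. However, scrambled controls pass through the same steps and retain a 15-point difference, so the procedure alone does not explain the convergence.

Some GFP-positive neurons may receive little siRNA, and some branches formed before transfection will persist through 16 hours. Both would tend to understate dependence on Neurogenin 3. Delivery would have to be much poorer in males to create this pattern, which is unlikely with identical co-transfection. Persistent branches could contribute to the shared 20%, so that remainder cannot be called Neurogenin 3-independent.

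The student should report that knockdown reduced branched neurons by 20 percentage points in females (50% relative) and 5 points in males (20% relative). The effect is thus 15 points larger in females and removes the control sex difference, with its uncertainty given by the sex-by-siRNA interaction across cultures. This supports a greater contribution of Neurogenin 3 to branching in transfected female neurons, without establishing that males are unaffected.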